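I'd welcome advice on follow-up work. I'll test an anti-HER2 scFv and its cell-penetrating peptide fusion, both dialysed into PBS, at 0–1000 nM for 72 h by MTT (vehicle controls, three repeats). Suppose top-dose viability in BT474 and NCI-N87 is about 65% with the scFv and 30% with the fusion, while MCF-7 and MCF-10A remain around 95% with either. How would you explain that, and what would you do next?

If I imagine being wrong despite clean controls, my first suspect is the peptide, since cationic peptides can damage membranes and PBS controls wouldn't reveal that. But such toxicity usually needs several micromolar or more, and here it would have to cost 35 percentage points in both HER2-amplified lines while sparing MCF-7 and MCF-10A entirely. General toxicity therefore seems unlikely, as does a toxic contaminant surviving dialysis.

What those negative lines can't show me is what happens after HER2 binding. The fusion might form oligomers that bind more avidly, or HER2 might concentrate the peptide enough to damage endosomes. Either would change my account of the mechanism, but the effect would still be targeted. Since the scFv already inhibits by itself, strengthening that activity is the simpler explanation.

I'd read this as HER2-selective inhibition that the peptide enhances, roughly doubling the loss of MTT signal from 35% to 70%. BT474 and NCI-N87 depend on HER2 signalling, whereas the other two lines have little HER2 and don't rely on it. Better internalisation and receptor downregulation would be my working hypothesis. Next I'd compare binding and uptake at equal molarity, using monomeric protein, and blot for total HER2 and phosphorylated HER2, AKT and ERK. Annexin V and EdU would separate death from arrest, which MTT cannot do. Competition with excess HER2 ectodomain and a non-binding scFv–peptide fusion would confirm the targeting before I moved towards xenografts.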